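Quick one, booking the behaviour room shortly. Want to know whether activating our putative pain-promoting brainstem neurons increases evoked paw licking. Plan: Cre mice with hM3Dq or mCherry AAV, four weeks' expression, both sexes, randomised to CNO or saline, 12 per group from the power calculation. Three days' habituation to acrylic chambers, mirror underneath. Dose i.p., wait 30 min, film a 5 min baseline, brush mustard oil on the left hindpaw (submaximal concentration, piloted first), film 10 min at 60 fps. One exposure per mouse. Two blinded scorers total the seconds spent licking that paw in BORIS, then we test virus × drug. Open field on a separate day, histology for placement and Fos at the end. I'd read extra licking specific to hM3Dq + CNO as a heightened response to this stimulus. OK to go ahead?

What else could make only the hM3Dq mice given CNO lick more? I first think of CNO converting to clozapine and altering arousal or sensitivity. The mCherry mice receive the same drug, though, and the hM3Dq saline group covers receptor expression, so the interaction separates activation from both. Surgery, injection and brushing are shared across groups.

Activation itself might produce licking without any stimulus, which those controls would not remove. However, your baseline is filmed thirty minutes after dosing, when CNO should already be acting, so spontaneous licking of that paw would be visible in the same animals. The footage can also distinguish licking directed at the left hindpaw from general grooming, and the open field offers a check on gross changes in activity.

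Next I wonder whether seconds of licking could miss an increase. A ceiling is unlikely with a piloted, submaximal concentration, and a single exposure avoids carryover sensitisation or desensitisation. Brainstem activation could provoke freezing or escape that competes with licking, but this would show on the video and would tend to hide an effect, so it would not undermine a positive result. The mirror and frame rate should keep the paw scorable even if posture differs between groups.

I also considered a vehicle-only paw application, since activated mice might react more to being brushed or having a wet paw. That would matter if you claimed an effect specific to TRPA1, or wanted to separate chemical hyperalgesia from touch-evoked responses. Your claim is only that the response to this stimulus, as applied, is heightened, and it holds whichever component contributes. Histology will check placement, with Fos providing supporting evidence of activation.

I would go ahead as planned and book the room. I am fairly confident that the risk of a misleading positive is low, because the factorial controls and the baseline after dosing already address the plausible alternatives, and your reading stays within what the experiment measures.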